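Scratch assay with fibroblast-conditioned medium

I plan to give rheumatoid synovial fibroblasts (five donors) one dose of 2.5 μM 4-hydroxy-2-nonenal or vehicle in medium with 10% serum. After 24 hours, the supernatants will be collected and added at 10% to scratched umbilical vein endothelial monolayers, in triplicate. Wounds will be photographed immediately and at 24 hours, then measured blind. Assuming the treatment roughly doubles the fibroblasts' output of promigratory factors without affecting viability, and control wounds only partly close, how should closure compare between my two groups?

Wounds given medium from treated fibroblasts should close further by 24 hours. They receive roughly twice the fibroblast-derived promigratory stimulus, and partial closure in controls leaves room to see it. Closure need not double, because cells also migrate at baseline and their response can saturate.

Could leftover 4-hydroxy-2-nonenal stimulate the endothelium directly? Even with no loss, dilution would leave only 0.25 μM. In practice, this reactive aldehyde binds serum proteins and is metabolised by fibroblasts within minutes to hours, so the amount still free after a day should be negligible. The extra closure can reasonably be attributed to fibroblast secretions. Average the triplicates and compare the groups as five donor pairs.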